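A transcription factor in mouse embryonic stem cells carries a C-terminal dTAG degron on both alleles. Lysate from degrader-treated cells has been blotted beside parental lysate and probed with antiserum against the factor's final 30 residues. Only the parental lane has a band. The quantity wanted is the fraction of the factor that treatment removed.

The customary estimate, 1 − (treated / parental), wrongly takes equal antibody binding for granted. Linear, loading-normalised signal equals amount times detection efficiency, so parental cells give aN and tagged cells give bF. Fusion can make b zero, even after denaturation, if the serum needs a free carboxyl terminus. The estimate then reads 100% for any fusion amount F.

Comparing tagged cells alone gives 1 − (bF_treated / bF_untreated), where b cancels only if it is nonzero. Therefore, first require a band at native plus tag mass in untreated tagged cells. Failing that, try an antibody against a distant region.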